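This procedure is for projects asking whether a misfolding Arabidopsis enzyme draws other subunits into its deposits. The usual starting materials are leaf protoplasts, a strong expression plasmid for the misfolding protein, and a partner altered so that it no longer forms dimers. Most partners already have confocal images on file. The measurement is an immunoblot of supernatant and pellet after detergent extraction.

1. Express the partner alone first, matching the intended tag, protoplasts, expression level, harvest time and detergent. It may pellet unaided. Untagged SOD1 F50E/G51E, though almost normally folded when purified, rivals the ALS mutant A4V in insolubility after 48 hours of overexpression in HEK293FT cells. Plant monomers may differ, so test each one.
2. Divide pellet signal by supernatant signal, including wild-type and misfolding standards. Accept pelleting as a recruitment readout only when the partner starts near wild type, because independent aggregation would inflate the answer.
3. Never waive this control because of confocal images. Fluorescent fusions of that same human SOD1 monomer appear soluble, and insoluble protein need not form visible deposits.
4. If the baseline is high, compare single and joint expression at 24 and 48 hours. Do not subtract a fixed background, since each protein can alter the other's solubility.
5. Confirm association separately, since unrelated aggregates also sediment together. When imaging, express each fusion alone, swap the tags, and regard tag-dependent recruitment as inconclusive.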